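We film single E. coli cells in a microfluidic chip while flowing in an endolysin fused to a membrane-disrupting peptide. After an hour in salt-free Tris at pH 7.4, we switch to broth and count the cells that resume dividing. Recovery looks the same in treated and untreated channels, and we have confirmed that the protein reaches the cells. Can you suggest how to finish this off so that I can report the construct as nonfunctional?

Vary the exposure liquid first. Even direct imaging cannot reveal killing that requires another buffer or slightly higher pH. Run 20 mM Tris and 20 mM HEPES at both pH 7.4 and 8.0, checked at 37°C, since neither buffer is reliably best. Expose separate channels for 0, 1, 3, 6 and 12 hours, each beside a storage-buffer control. Calculate log10(control surviving fraction/treated surviving fraction), discarding conditions that kill controls. A one-log reduction in three independent cultures supports conditional activity. If none appears, report no detectable killing under the conditions listed.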